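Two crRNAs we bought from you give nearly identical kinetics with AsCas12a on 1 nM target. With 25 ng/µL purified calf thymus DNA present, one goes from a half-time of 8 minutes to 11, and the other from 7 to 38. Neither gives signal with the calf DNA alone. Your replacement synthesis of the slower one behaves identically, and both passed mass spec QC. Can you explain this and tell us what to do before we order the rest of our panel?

The likeliest explanation is that the slower guide's seed, the first eight spacer bases next to the PAM, makes it lose more time at decoy sites in calf DNA. Two syntheses behaving identically, with correct masses and good activity on clean target, make a manufacturing fault very unlikely, so a third would not help.

Cas12a pauses wherever it finds a PAM and a matching seed. Such sites can tie up the enzyme without activating it, which explains the clean blanks. Even with equally frequent decoys, slowdowns can differ as much as yours do, probably because some seeds linger longer at each. Purine-rich, low-GC seeds tend to be slowed least, and pyrimidine-rich ones, especially U-rich, most, so compare your two. Bovine DNA is also rich in repeats, so one seed may meet far more decoys than another.

To confirm it, run both guides on 1 nM target with 0, 5 and 25 ng/µL calf DNA, alongside 25 ng/µL of an unrelated DNA such as lambda. A large slowdown only with calf DNA points to bovine repeats. If both DNAs cause it, suspect seed composition. That guide could also form less active complex, which you can check by preassembling for 15 minutes with a twofold excess of crRNA. Include DNA from your intended sample type as well. If calf thymus is only a stand-in, a repeat problem may vanish in your real samples, but a poor seed will probably stay slow.

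For the panel, prefer seeds with five or more purines, then low GC, coming from A rather than U. Also count matches to TTTV plus the first 8 to 12 spacer bases on both strands of the unmasked background genome to avoid abundant repeats. A standard BLAST search misses these short matches. Do not simply take the lowest count, which in an AT-rich genome favours GC-rich seeds that may be slowed more. Composition and counts are only rough predictors, so order two or three candidates per target at the smallest scale and test them in triplicate with and without your highest expected background. Scale up those with the shortest half-time in background, ideally slowed less than twofold.

For the affected target, moving to another PAM with a better seed is the best fix. If the site is fixed, reduce the DNA input or try two to four times more complex, rechecking the blanks.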